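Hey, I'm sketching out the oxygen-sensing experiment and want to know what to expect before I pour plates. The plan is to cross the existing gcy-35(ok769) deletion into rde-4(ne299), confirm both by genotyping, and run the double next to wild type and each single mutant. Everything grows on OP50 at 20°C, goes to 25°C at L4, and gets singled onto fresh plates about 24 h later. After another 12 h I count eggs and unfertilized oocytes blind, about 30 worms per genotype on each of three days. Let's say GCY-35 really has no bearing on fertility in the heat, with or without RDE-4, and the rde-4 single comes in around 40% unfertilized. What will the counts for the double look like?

The ok769 deletion came out of a mutagenesis screen, so the strain could carry other mutations, and genotyping your two loci won't reveal them. To move your counts, though, one would have to survive any previous outcrossing, come through your cross, and appreciably affect fertility at 25°C. Each unlinked variant has roughly even odds of being lost as you establish the double, and nothing you've described points to a harmful one. You also have the gcy-35 single on the same plates and schedule, which should expose a general fertility problem in that stock. A passenger acting only with rde-4 could escape that control, but that is too specific a coincidence to build into the prediction.

So expect the double to look like the rde-4 single, at around 40% unfertilized oocytes, with similar total output. For illustration, a worm laying 50 objects in the 12 hours would give about 20 oocytes and 30 eggs in either strain. The gcy-35 single should match wild type, with mostly fertilized eggs and few oocytes.

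Individual worms will vary a lot, and the daily means may shift because heat-sensitive fertility responds to small differences in temperature and staging. Compare genotypes within each day, using the fraction per worm. The double may land a little above the rde-4 single one day and a little below the next, with no consistent rescue or worsening. Go ahead and pour the plates.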